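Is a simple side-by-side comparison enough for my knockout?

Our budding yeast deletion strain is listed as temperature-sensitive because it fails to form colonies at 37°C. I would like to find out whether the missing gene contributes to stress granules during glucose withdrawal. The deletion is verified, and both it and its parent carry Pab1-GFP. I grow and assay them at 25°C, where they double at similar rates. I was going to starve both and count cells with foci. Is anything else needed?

Your comparison is the right one. Trouble with temperature-sensitive strains arises when cells are held at 37°C for an hour or so to disable a protein, because that exposure can suppress granules regardless of genotype. Your gene is deleted and the whole experiment runs at 25°C. There is no protein to inactivate and no heating to distort the result.

You can follow the ordinary procedure.

1. Start three independent cultures of each strain and grow them to mid-log phase in the same medium. Avoid dense cultures, which may already be running short of glucose.
2. Bring the wash media to 25°C. They should be identical except for the glucose.
3. Divide each culture in two and pellet the cells briefly. Wash and resuspend one portion without glucose and the other with it. The second portion shows whether handling alone produces foci.
4. Incubate for 10 minutes and photograph straight away, using the same exposure and focal sections throughout. Keep this interval consistent, because granules can be resolving by half an hour and a late count can miss delayed assembly.
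5. Hide the sample names, fix your definition of a focus, and score at least 100 cells in every sample.
6. Calculate each culture's response as the starved percentage of positive cells minus the fed percentage.
7. Compare the responses of the two strains, treating cultures as the replicates, and report the difference with its confidence interval.

A reproducibly smaller response in the knockout supports a role for the gene in normal granule formation. Check that overall Pab1-GFP brightness is similar, and restore the gene to confirm that the deletion is responsible. If both strains respond strongly and equally, the gene is dispensable for forming visible Pab1 foci under these conditions. The failure to grow at 37°C changes neither reading.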